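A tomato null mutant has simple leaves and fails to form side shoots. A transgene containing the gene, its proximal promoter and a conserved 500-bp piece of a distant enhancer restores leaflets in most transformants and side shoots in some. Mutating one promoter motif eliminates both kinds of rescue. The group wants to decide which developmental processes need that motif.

Suppose a process needs expression T, the intact construct supplies E, and the mutation leaves a fraction r. Failure shows only that rE < T. That can reflect a crucial motif or a trimmed enhancer that left E barely adequate. To distinguish them, restore several kilobases of native flanks, compare leaflet and shoot rescue separately with wild type, and repeat the mutation on the fragment that best restores both. Any process that returns can proceed without the motif. No length is established for this locus, so let that comparison decide.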